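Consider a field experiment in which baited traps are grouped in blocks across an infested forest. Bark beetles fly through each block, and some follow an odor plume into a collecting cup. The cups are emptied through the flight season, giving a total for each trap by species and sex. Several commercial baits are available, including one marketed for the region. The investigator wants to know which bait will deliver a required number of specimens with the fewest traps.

First build candidate blends from what the local population emits, including one without the classic component. The reason follows from how counts arise.

Let block j offer N_j beetles, and let lure i capture them with relative efficiency a_i. Roughly independent arrivals give Poisson counts with mean μ_ij = a_i × N_j, so

log μ_ij = log a_i + log N_j.

This is the mixed model count ~ lure + (1 | block). Randomize within blocks and hold host terpenes constant so that differences in a_i reflect the pheromones. Drop lost dates blockwide to keep N_j shared. Because beetles aggregate, check overdispersion before the likelihood ratio test and Tukey contrasts.

The model estimates only ratios among the efficiencies tested. Those depend on local signaling, which varies geographically, and a mismatch shared by every bait remains invisible however much you replicate. Thus eastern spruce beetles can favor MCOL, seudenol and terpenes severalfold over the frontalin-based Atlantic lure, yet comparing standard products would never reveal it. Isolating frontalin's role requires otherwise identical blends with and without it.

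Finally, traps needed = target / mean catch, so quadrupling efficiency quarters the effort.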